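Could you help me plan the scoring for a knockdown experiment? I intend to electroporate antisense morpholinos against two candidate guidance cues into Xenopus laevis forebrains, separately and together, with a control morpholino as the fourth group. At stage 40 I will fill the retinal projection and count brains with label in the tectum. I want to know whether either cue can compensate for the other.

Add a width measurement in all four groups, because your conclusion depends on whether the single knockdowns are really normal. When signaling in this system is disrupted, many axons can stop at the mid-diencephalic turn while others enter the tectum. Your count would pass such a brain even with its tract reduced to about half width, and you could wrongly infer full compensation.

Aim for 15–30 brains per group. Settle landmarks, edges and the measurement endpoint on pilot controls, and have a colleague code the lateral images.

For each well-filled brain, divide the greatest width beyond the turn by the width at the turn, taken perpendicular to the tract. Use zero when nothing passes, and keep a separate count of tracts that never get that far. Compare each group with the control morpholino, retaining arrival and misrouting scores.

Check the raw widths and bundling too, since spreading can lower the ratio or hide a stall. Where a thinner tract accompanies endings at the turn, look for catch-up in older siblings. Argue for full compensation only if the single knockdowns match controls on these measures as well and the double knockdown does not.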